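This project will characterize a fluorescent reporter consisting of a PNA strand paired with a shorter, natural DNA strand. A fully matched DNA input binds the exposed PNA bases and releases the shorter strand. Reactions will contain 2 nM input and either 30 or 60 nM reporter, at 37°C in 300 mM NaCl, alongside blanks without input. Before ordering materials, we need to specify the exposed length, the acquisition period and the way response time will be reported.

**Design.** We will use a ten-base toehold. The six-base convention comes from all-DNA reactions, which saturate near 10⁶ M⁻¹s⁻¹. Displacement from a PNA–DNA duplex continues to gain speed through ten bases while only approaching 10⁵ M⁻¹s⁻¹, so that convention would give a slow probe and too short a recording.

**Acquisition.** Expected times follow from t90 = 2.3/(kR), where R is reporter concentration and t90 is the time to 90% signal. For k between 10⁵ and 3 × 10⁴ M⁻¹s⁻¹, we anticipate 13–43 minutes at 30 nM and 6–21 minutes at 60 nM. We will collect readings every 30 seconds for two hours.

**Estimation.** Blank-corrected traces will be fitted to F(t) = F₀ + A[1 − exp(−k_obs·t)]. We will report k = k_obs/R and t90 = 2.3/k_obs.

**Validation.** Because a slow curve can appear finished, a heated and slowly cooled aliquot, read at 37°C, will supply an independent endpoint. The higher reporter concentration should double k_obs. If it does not, we will investigate before reporting k. Our planning rates derive from a single family of unstructured sequences, so measured values will determine all later reading windows.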